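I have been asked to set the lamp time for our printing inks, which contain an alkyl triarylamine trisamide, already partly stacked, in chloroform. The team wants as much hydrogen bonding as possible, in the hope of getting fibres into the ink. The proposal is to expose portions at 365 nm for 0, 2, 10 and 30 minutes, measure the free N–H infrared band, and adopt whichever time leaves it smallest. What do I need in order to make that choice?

I should choose the time from structural evidence and treat the infrared percentages as ceilings. This lamp oxidises the trisamide, and apparent bonding can climb by some twenty points without establishing any new stacks. The smallest band could simply select my most oxidised ink.

For each time I need a dark twin of equal age and temperature, with prompt FTIR and UV-Vis-NIR spectra of both. Extra N–H loss alongside new absorption near 1566 cm⁻¹ and 820 nm signals oxidation. The broad 3200 cm⁻¹ band also belongs to oxidation products; ordinary stacks absorb near 3290 and 1655 cm⁻¹.

I will compute α = 1 − A/A₀, dividing the free N–H area by that of fully dissociated neutral material at matching concentration and path length, and write "at most" beside each oxidised portion's value. Ranking ceilings cannot rank actual bonding.

Could I subtract an EPR count? No, the spectral change far exceeds the few percent of radicals detected, perhaps because each radical perturbs several neutral neighbours.

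Small-angle scattering can overlook small aggregates, but should serve for lasting fibres. I will book it and recommend the shortest exposure giving the strongest structural gain over its twin.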